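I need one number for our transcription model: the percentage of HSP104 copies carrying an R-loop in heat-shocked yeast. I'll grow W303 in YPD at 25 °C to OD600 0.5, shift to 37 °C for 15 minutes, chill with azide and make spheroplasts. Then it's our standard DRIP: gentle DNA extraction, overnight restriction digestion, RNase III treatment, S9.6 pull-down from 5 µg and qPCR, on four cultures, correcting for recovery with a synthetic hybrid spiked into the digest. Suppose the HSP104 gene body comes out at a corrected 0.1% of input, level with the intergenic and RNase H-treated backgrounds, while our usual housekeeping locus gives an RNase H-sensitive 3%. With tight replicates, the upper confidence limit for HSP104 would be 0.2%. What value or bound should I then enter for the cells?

It is tempting to enter less than 0.2%, so let's see what that limit covers. Four tight replicates make sampling noise a small concern. The RNase H-sensitive 3% shows that the pull-down works, and RNase III limits interference from double-stranded RNA. Fifteen minutes at 37 °C should induce HSP104 strongly, so a silent gene is an unlikely explanation.

Next we ask where the recovery correction begins. Our spike enters at the digest, so it cannot report anything lost during harvesting, spheroplasting or extraction. Before lysis, the cells are unfixed. Chilling and azide suppress transcription, but RNase H needs no ATP, and spheroplasting typically involves many minutes of warm incubation. We may therefore stop R-loops forming while allowing their removal to continue. Short hybrids that depend on supercoiling may also collapse when we extract and cut the DNA, while a synthetic hybrid with no competing DNA strand stays intact.

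Does the housekeeping locus rescue us? It shows that some hybrids survive there, but we don't know how many it started with, or whether those at a transiently induced gene are equally durable. Tight replicates don't help, because a consistent loss gives consistent numbers. Cells with almost no HSP104 R-loops and cells with frequent, short-lived ones could both give our result. We haven't shown that loss occurs, but a cellular bound requires a survival fraction that we haven't measured.

I'm confident, then, that we should enter no measured value or bound for the cells from this experiment. We leave that parameter free and report HSP104 as undetected, at no more than 0.2% in the prepared DNA. Before constraining the model, we should split a heat-shocked culture and compare our standard preparation with immediate freezing and denaturing lysis without spheroplasting, to test for loss at that step.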